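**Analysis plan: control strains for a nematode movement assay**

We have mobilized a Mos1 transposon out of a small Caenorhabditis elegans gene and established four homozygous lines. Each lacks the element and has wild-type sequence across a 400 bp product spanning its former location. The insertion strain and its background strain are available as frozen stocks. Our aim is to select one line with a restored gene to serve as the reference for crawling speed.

The natural first choice would be any line with a clean junction read. However, that read leaves most of the gene unexamined. In flies, P-element excision lines with intact junctions can harbor indels of several bases 1–2 kb away. The evidence is limited and may not extend to Mos1, so we will check our lines directly.

1. We will amplify overlapping segments covering the entire gene, its promoter and a minimum of 2 kb to either side of the site.
2. We will sequence each segment regardless of band size, since agarose gels would conceal changes this small.
3. We will align all four lines with the thawed insertion and background strains. Using the published genome alone would confuse existing variants with new ones.
4. We will recheck each new variant, coding or otherwise, by independent PCR and exclude confirmed carriers as controls.

The chosen line must match the parental sequence throughout, apart from loss of the insertion. Any line that crawls abnormally will be kept for complementation and rescue before we attribute its behavior to an unrelated mutation.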